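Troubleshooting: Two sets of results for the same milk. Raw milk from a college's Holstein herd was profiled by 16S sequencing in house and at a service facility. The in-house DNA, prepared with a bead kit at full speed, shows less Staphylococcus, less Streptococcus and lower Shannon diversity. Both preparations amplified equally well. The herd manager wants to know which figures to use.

Suspect incomplete lysis, since beads alone can produce this pattern without hurting yield. Repeat the extraction, preceding the beads with a lysozyme and mutanolysin digestion and then a proteinase K digestion. Thirty minutes apiece suffices. The effect is not seen in every lab, so run untreated replicates alongside.

Simply beating longer may not improve accuracy. Test mild and harsh settings on a defined mixture of intact staphylococci, streptococci, Corynebacterium and Gram-negatives, and report milk figures from the workflow that recovers that mixture most faithfully.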